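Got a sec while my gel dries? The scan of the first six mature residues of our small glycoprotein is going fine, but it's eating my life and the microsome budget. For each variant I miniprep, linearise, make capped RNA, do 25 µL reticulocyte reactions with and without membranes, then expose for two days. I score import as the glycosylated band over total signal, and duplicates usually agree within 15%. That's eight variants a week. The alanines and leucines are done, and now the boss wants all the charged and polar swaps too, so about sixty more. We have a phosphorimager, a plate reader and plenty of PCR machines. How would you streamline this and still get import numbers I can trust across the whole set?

I'd drop the cloning and RNA preps and put PCR products straight into a coupled T7 reticulocyte system made for linear templates. Your mutations are near the start, so use a mutagenic forward primer, then overlap it with a common fragment carrying the promoter, Kozak context and leader. Work in plates, start from a template lacking the promoter so wild type can't carry through, and sequence the products.

Scale down to 10 µL and run minus-membrane reactions only for wild type and oddities. An overnight phosphor screen should suffice. Keep the gel readout, since a plate assay needs a reporter that could itself alter import.

First, rerun wild type and four finished variants spanning your range to check that the methods agree. Use one lot each of lysate and microsomes in single-use aliquots, titrating membranes to just below saturation so modest defects show. Put wild type and a poor importer on every gel, normalise to wild type, and run duplicates on different days. With 15% scatter, differences under about 30% deserve more repeats.

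Check whether any swap creates or disturbs a glycosylation site, especially asparagine, serine and threonine. If your site lies in or just after the scanned stretch, acidic swaps may block glycosylation despite an intact sequon and normal cleavage, which you would misread as failed import. This doesn't always happen, so test a few aspartate and glutamate variants early with proteinase K and Endo H, beside a glycan-free asparagine-to-glutamine standard. If they are protected but unglycosylated, score the whole set as protected over total signal.

Either way, confirm hits by proteinase K protection. Twenty to thirty variants a week is realistic.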